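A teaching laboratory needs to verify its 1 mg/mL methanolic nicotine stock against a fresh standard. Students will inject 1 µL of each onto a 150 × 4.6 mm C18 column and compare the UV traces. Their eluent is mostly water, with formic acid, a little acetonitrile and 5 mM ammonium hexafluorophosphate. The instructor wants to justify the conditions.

Count what meets at the inlet. The injection delivers about 6 nmol of base and no hexafluorophosphate, while an equal volume of eluent holds just 5 nmol of that retaining anion. This local shortage may explain why peaks can be distorted and inconsistent despite an injection below 0.1% of the void volume, although the cause remains unsettled. Accordingly, quadruple the salt to 20 mM, and prepare the injected solutions in mobile phase where possible. Otherwise, halve the demand by injecting 0.5 µL. Verify that about six replicate traces share one shape.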